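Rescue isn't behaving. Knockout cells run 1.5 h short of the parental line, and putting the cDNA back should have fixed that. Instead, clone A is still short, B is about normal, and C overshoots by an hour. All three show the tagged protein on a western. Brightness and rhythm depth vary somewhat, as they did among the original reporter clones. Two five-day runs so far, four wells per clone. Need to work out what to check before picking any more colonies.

My best bet is dosage, with too little protein in A and too much in C. A band only shows that the protein is there. Ordinary clonal variation comes next, since it can shift period by an hour or so, which means B isn't a proven rescue yet. I'll check in this order.

1. Refit both runs using the same window, omitting day one. If the ranking changes between runs, I need a third, with eight randomized wells per clone. Brightness differences alone aren't worrying.
2. Run a quantitative western with a dilution series and an antibody against the native protein, harvesting alongside parental cells at matched times after synchronization. Levels rising from A to C, with B near parental, would support dosage. Tag staining will reveal patchy silencing.
3. Look up the period spread among the original reporter clones. If it spans two hours or more, clonal background could explain everything.
4. Compare cDNA and empty-vector pools made from the knockout, which averages out clonal differences. Ideally I'll use an inducible construct with 0 to 1,000 ng/mL doxycycline, treating the controls equally.

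If period tracks dose and normalizes near endogenous levels, no more colonies are needed. If the pools stay short, I'll try untagged cDNA or the native promoter, and check an independent knockout for the same phenotype. Repairing the endogenous locus is the fallback.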